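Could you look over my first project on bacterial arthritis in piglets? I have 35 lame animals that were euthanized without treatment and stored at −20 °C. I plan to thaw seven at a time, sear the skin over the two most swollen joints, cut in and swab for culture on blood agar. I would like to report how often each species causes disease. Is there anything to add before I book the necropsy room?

Your most useful addition is 70% alcohol ahead of the burner. Searing alone can leave enough skin bacteria on thawed piglets to make most cultures mixed, hiding the pathogens you want to count.

Thaw them cold and do the joints before the body cavities. Wipe away dirt, apply the alcohol and let it evaporate. With the bottle and wipes safely elsewhere, flame for 2–4 seconds. Use a fresh sterile blade, swab the synovium without brushing the incision, and submit in Amies medium the same day. Then record the lesions inside.

Also add a normal-looking opposite joint per piglet, and sample it first. You could still see mixed growth on a quarter to a third of plates, so report each species' frequency in swollen and control joints side by side. Put most faith in moderate or heavy pure growth of a known pathogen with lesions, and use histology for doubtful cases.

The evidence behind this preparation is modest. Check your mixed fraction after the first seven animals, and consider aspirating new cases if it stays high.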